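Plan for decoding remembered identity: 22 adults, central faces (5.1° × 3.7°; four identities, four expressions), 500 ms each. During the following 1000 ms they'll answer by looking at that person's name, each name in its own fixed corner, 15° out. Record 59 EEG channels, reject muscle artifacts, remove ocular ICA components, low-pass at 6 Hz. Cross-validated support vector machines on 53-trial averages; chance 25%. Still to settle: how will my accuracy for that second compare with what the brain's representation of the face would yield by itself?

The classifier can use anything that differs consistently between identities during the analysed second. Because each name occupies a fixed corner, identity is perfectly confounded with the direction of the answering gaze.

Ocular voltage is the first concern. Small differences in how the faces are scanned would probably contribute little, but a 15° saccade produces roughly a hundred microvolts or more near the eyes, against identity differences of around a microvolt or less. Even a few percent surviving ICA could rival the signal of interest. Sustained gaze offsets pass through a 6 Hz filter, and averaging 53 trials makes consistent residuals easier to classify. Cross-validation offers no protection, since training and test data share the mapping.

Even perfect ocular correction would leave a second problem. Attending to a corner, planning the saccade and receiving a shifted retinal image all generate direction-specific brain activity. These slow, spatially distinct signals are likely to be stronger than those separating four faces, and removing ocular components does not eliminate them.

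Accuracy should therefore be higher, probably substantially, than the face representation alone would yield, and it could exceed 25% with no decodable face information at all. The excess cannot be calculated from this design. Participants should instead hold central fixation through the 1000 ms, verified by eye tracking, and only then see the names in positions randomised on each trial. Decoding that delay would separate remembered identity from the direction of the response.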